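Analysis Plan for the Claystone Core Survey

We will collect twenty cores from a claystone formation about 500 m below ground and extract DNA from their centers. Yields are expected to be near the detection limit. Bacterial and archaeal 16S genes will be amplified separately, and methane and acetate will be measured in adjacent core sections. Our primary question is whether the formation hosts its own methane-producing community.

Residence will be judged against sequenced controls. Neither passing a published contaminant list nor matching pore water chemistry will suffice, because methanogens can occur in extraction blanks and the lists, drawn chiefly from bacterial data, miss them. Field, drilling fluid, extraction and no-template controls will therefore be sequenced with both primer sets, even when no product is visible. We will compare exact archaeal variants before any filtering. Those found repeatedly in cores and never in controls will be reported as probable residents, and those similarly represented in controls as possible contaminants.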